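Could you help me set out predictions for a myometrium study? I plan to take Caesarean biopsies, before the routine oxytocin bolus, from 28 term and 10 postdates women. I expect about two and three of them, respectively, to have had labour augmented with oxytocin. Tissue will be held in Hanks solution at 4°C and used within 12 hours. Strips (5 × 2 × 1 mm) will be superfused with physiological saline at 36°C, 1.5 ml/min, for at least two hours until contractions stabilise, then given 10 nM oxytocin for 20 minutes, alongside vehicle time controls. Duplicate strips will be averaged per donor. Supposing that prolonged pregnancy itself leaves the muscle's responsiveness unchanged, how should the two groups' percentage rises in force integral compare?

The oxytocin worth following first is the dose given in labour, since about 30% of your postdates donors will have had it, against 7% of term donors. The peptide itself should be gone, because it clears from plasma within minutes, and about 180 ml of saline will pass over each 10 µl strip before testing. What could stay behind is receptor desensitisation. Two hours at 36°C allows some recycling, but cold storage contributes little, and receptor loss after a long infusion may persist.

That carry-over is diluted by the unexposed donors, however. If augmentation halved the response, the term mean would fall to about 96% of its unaffected value and the postdates mean to 85%, a relative gap of about 12%. A true 100% rise would therefore read as 96% versus 85%. Even complete loss of response would give only a 25% gap, and partial loss is much likelier. With donor variation of roughly half the mean, the standard error of the comparison would be about 18% of the response, so the likely bias is smaller than the noise.

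The test dose could also be partly lost to tubing, degraded or delayed on its way into the strip. Continuous flow replenishes it, though, and both groups share the same apparatus and strip size, so there is little reason for unequal exposure. The resulting force is then divided by each strip's own baseline, which largely removes differences in muscle content, while your vehicle controls reveal drift.

You should therefore predict similar percentage rises in the two groups, with at most a small postdates shortfall, roughly 10% of the response or less, that you are unlikely to resolve. Record augmentation dose and duration, and show the comparison with and without those five or so donors. A large postdates deficit would not be plausibly explained by augmentation alone.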